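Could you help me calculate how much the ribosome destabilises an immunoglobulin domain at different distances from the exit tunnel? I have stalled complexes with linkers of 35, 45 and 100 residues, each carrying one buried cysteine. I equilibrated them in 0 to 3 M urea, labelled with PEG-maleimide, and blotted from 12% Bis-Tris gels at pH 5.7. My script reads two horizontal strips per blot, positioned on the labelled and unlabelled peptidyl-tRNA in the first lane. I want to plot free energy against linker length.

Your strips take their height from the urea-free lane. Peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, despite the SDS, so it may slip out of a strip. That would distort the labelled fractions and every energy derived from them.

1. Repeat each construct's series without PEG-maleimide to locate its band in every lane.
2. After incubation, digest part of each sample with RNase A and run it alongside. A level row at the free-chain position shows that any dip depends on the tRNA and should not be read as cleavage or unfolding. If the row is uneven, check digestion, proteolysis and the gel.
3. Replace the strips with individually placed boxes, and calculate f = labelled/(labelled + unlabelled) from resolved, unsaturated bands.
4. Below about 3 M, where ribosomes should remain intact, fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], baseline a and amplitude b. Fix the denaturant dependence m at the isolated domain's value, assuming it carries over.
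5. Plot mC, where C is the midpoint, against linker length. The longest construct should approach the isolated domain's stability.

The shift is documented for only one protein system, so establish its extent for each construct.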